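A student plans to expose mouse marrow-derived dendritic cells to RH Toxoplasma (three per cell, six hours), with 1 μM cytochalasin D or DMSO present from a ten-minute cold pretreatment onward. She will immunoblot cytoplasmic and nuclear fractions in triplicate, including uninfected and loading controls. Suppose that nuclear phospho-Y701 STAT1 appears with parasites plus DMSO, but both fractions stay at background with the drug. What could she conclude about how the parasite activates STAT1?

The drug reaches both organisms, so the first thing to weigh is whether it could silence STAT1 through host actin. At 1 μM it will disturb the dendritic cell cytoskeleton, but Y701 phosphorylation by JAKs and importin-mediated nuclear entry do not generally need intact filaments. An import block would leave phospho-STAT1 in the cytoplasm, whereas she sees none in either fraction. The drug would have to abolish phosphorylation almost completely, which is unlikely. A short interferon-gamma pulse after six hours in drug would confirm that the pathway still works.

The other issue is which parasite steps are stopped. Invasion takes under a minute and depends on parasite actin, so continuous drug should block it well, along with phagocytosis. At three parasites per cell, many control cells will be actively invaded, making that the likelier trigger. Arrested parasites can still attach and inject rhoptry proteins, but the dose may be smaller, and STAT1 is dephosphorylated within roughly tens of minutes to an hour or two. A brief early signal could therefore be gone by six hours, so she cannot exclude a role for a rhoptry kinase such as ROP16.

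She can reasonably conclude that STAT1 phosphorylation and nuclear accumulation at six hours require a cytochalasin-sensitive step, most likely active parasite invasion. Surface contact, soluble products of extracellular parasites and any injection occurring without entry are not sufficient to sustain the response. The experiment does not identify the kinase or show whether it acts directly.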